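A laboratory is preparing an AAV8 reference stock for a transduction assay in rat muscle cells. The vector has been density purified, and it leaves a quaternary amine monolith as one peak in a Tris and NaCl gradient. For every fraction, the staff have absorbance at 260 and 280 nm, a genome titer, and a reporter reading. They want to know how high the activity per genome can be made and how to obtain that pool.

Begin with what each measurement responds to. Density, genome titer, and A260/A280 reflect DNA content. None distinguishes a normal full capsid from one that has externalized its VP1-unique region (VP1u), although the latter may transduce less well.

Exposed VP1u is negatively charged, which favors later elution. The detector records the sum of both populations, however, and their spacing depends on magnesium. Without it they largely overlap, so no cut divides them cleanly. At 10 mM MgCl₂, the exposed AAV8 particles form their own peak. Lower concentrations, including 2 mM, remain unverified. The buffer must therefore change before the pool is chosen.

1. Prepare A from 20 mM Tris-HCl at pH 9.0, 10 mM MgCl₂, 1% sucrose, and 0.001% poloxamer 188. Prepare B likewise, with 1 M NaCl.
2. Equilibrate with A, load feed diluted in magnesium-free A to keep conductivity low, and wash with complete A.
3. Apply a linear gradient to about 250 mM NaCl, then strip. Any empties come first, followed by the main and late peaks. If resolution is poor, try 2, 5, and 10 mM magnesium at small scale.
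4. Omit the late peak by position, since its mixture of empty and full particles confuses absorbance ratios.
5. Neutralize promptly, since days in alkali delay normal capsids too.
6. Reinject fractions to verify their elution conductivities. Test intact particles with a VP1u antibody, taking capsids held at 60°C for 15 minutes as the positive control. Expect deamidation to differ only slightly.

Now let a fraction f of genomes elute late, with relative potency r. If activities add, the mixture has potency (1 − f) + fr, and removal raises it by a factor of 1/[1 − f(1 − r)]. Supposing f is 0.15, even r = 0 gives only about 1.2-fold. The evidence that r is below one is slight, and the cause is unsettled, so measure it across several matched genome doses.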